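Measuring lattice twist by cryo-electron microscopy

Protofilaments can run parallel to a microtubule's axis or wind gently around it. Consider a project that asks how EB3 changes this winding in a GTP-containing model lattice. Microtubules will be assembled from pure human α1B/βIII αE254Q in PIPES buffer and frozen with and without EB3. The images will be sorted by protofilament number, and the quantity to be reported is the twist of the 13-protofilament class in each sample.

The choice of mutant depends on the quantity being measured. Pure αE254Q is a poor model of normal assembly, since it elongates and nucleates faster than wild type and grows more curved with EB3. A blend of 20% Q and 80% αE254N essentially corrects those properties. The choice also matters for dimer rise, because undecorated Q is expanded relative to the GDP lattice by perhaps half as much as the blend.

This project measures twist in 13-protofilament microtubules, which is essentially the same for pure Q and the blend. The single mutant is therefore adequate, and the ordinary procedure applies.

First, polymerize αE254Q with 1 mM GTP and divide the preparation in two. Using one batch keeps differences in protein quality out of the comparison.

Second, freeze one portion undecorated. Incubate the other with enough EB3 to coat the lattice before freezing, and image both under the same microscope settings.

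Third, pick straight, undamaged stretches and extract overlapping segments. Classify them by protofilament number and retain the 13-protofilament class. This step matters most, because microtubules with other protofilament numbers have a built-in skew, and pooling them would confuse a change in population with a change in twist.

Fourth, locate the seam and reconstruct each sample without imposing symmetry. Confirm that EB3 density is present in the decorated map.

Fifth, fit successive dimers along a protofilament and measure their angular positions around the microtubule axis. Twist per dimer is the total change in angle divided by the number of dimer steps. Use the same sign convention for both maps, and estimate the uncertainty from independent subsets of microtubules. Expect the decorated lattice to have a negative twist.

Finally, subtract the undecorated value from the decorated one, and report the difference as the EB3-induced change in twist of the αE254Q cap mimic.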